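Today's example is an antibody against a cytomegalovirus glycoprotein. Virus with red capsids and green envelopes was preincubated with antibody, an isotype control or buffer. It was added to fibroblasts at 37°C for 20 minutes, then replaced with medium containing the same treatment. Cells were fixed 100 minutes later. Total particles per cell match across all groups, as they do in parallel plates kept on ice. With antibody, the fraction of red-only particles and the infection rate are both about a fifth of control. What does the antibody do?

It looks like a penetration blocker, and here that straightforward reading is right.

Remember when equal binding can mislead you. If the only measurement is made on ice, you may be seeing little more than virus tethered to heparan sulfate. An inhibitor could spare that contact and still weaken the firmer attachment that follows in the warm. But look at our protocol. These cells received virus at 37°C, and they kept just as much with antibody as without it. The attachment question has already been answered, so we can get on with the analysis.

First, check the controls. The isotype and buffer groups agree on binding, so simply adding protein has not changed it. The cold plates also agree, which tells us that initial attachment is intact.

Second, divide the total particles per treated cell by the total per control cell in the warm plates. Include both surface and internal particles. Call that ratio A. Here it is about one.

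Third, consider the colors. A red capsid with no green envelope counts as penetrated. Divide the penetrated fraction with antibody by the fraction in the control, and call that P. Here it is about 0.2.

Fourth, multiply them. Relative capsid delivery is roughly A × P, which gives 0.2. Infection is also about a fifth of control, so reduced penetration accounts for the effect, and we have no need to propose another block.

Finally, write the conclusion: in fibroblasts, this antibody inhibits penetration without detectably reducing attachment. Name the cell type, because endothelial cells might behave differently.

If you wanted further support, you could bind virus in the cold, add antibody, warm the cells, and apply a brief polyethylene glycol pulse. Restored infection, with no boost in controls, would implicate fusion or the uptake preceding it. Our present conclusion stands without that extra experiment.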